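A mycologist would naturally assume that a fungus lacking the sensor for a fungicide cannot respond to it. With fludioxonil, that holds near growth-inhibiting doses. At far higher doses, the mutant's stress pathway can switch on anyway, through a mechanism still unknown, and the sensor seems less important than it is.

A microscopist might equally expect that deleting the sorting factor AP-1 would trap cargo in the Golgi. Instead, tubules drain it at the usual rate, and a delay emerges once the microtubules they need are disrupted. In each case, a second path conceals the contribution of the first.

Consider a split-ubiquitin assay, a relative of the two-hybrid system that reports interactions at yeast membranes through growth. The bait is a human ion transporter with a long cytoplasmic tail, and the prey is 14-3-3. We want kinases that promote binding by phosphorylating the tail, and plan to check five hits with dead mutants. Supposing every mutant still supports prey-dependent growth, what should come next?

Once again a single function is disabled while only the final output is watched, leaving room for another function to replace it unnoticed. Catalysis occupies the position of the sensor or sorting factor. The second path could be a kinase binding both transporter and prey. Such bridging probably masks catalysis in conventional two-hybrid screens. At the membrane it is only a suspicion, but starting over could mean abandoning five usable candidates.

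Growth with the dead mutants does not exclude phosphorylation, so keep the hits as undetermined. With no ready drug to close the second path, test the first directly. Express the transporter in mammalian cells with active kinase, dead kinase or empty vector, checking expression. Determine phosphoprotein stain per total immunoprecipitated transporter, and recovery on immobilized 14-3-3 relative to input. A kinase whose catalytic effect was masked should raise both only in its active form. Advance those that do so beyond replicate variation.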